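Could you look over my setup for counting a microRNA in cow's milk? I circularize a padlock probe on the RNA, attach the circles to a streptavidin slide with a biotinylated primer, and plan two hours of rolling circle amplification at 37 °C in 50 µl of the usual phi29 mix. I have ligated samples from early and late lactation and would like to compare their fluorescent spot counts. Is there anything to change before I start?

Add PEG 4000 to 15% during amplification by replacing 15 µl of your water with 50% stock. Otherwise, the products will smear across the glass into weak, multi-peaked objects that get overlooked or counted repeatedly. With it, expect about one bright, round spot for every circle captured. Don't substitute compaction oligonucleotides, which yield many fewer spots. That percentage comes from just one kind of slide, so compare 0, 10, 15 and 20% on yours for spot number, brightness and shape, then run both lactation stages at the best setting.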